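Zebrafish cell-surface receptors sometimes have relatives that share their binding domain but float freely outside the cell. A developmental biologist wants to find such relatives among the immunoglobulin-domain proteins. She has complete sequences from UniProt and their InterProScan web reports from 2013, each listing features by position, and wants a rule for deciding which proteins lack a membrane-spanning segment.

The usual rule equates an unlisted helix with an absent one, which assumes that a prediction was made. Around 2013, exact UniProt matches apparently received stored results lacking licensed transmembrane predictors, while unrecognized sequences were computed anew.

On the stored route, anchored and free proteins both yield blanks, so a blank cannot distinguish them. She must therefore leave that route by running TMHMM directly, disabling lookup, or conservatively changing one residue in a copy, outside termini, hydrophobic segments and functional motifs. The mechanism is inferred, but she can test it by submitting a known membrane receptor both ways, unchanged and edited.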